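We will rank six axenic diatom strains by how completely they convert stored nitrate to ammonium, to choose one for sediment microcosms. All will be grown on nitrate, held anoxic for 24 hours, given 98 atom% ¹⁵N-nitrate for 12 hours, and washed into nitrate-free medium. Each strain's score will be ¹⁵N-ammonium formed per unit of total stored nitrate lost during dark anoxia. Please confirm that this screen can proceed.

The screen relies on identical handling to produce identical labeling. But when a pool is partly drained and then refilled with tracer, its final composition depends on how much was left and how much came in. Both can vary between the things being compared, and the variation passes straight into any score based on labeled output.

Some diatoms empty their nitrate store in under a day of anoxia, while others take more than two. After this pretreatment, a store can be only about half labeled. A strain converting 90% of such a store would score 45%, and lose to a fully labeled strain converting 60%. You might select the wrong organism, and credit the better one with a sink it doesn't have.

Please add a time-zero measurement of the store's ¹⁵N fraction for every strain and every loading batch. Collect at least three replicates after washing, extract by repeated freezing and thawing, and allow for nitrate in the adhering water. Obtain ¹⁵N-nitrate and total nitrate from the same samples. Then divide each score by that batch's own fraction, carry its uncertainty through, and rank the strains on the corrected values.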